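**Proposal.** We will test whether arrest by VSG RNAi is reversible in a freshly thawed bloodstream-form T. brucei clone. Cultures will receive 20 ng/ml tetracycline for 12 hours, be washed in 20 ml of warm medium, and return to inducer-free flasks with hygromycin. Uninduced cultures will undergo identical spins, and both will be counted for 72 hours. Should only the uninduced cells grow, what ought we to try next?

**Review.** Most readers would blame centrifugation damage, but growth of the identically handled controls would argue against that.

I would examine the dose, which appears modest because it is being judged against custom. The relevant comparison is with the least amount that produces the effect. When a treatment starts well above that threshold, an incomplete removal can leave it active, and the subject appears unable to recover from something that it is still receiving.

The proposed concentration is a fiftieth of the routine one, yet about ten times what VSG arrest requires. Some could pass into the new flasks and prolong silencing, leading the authors to understate reversibility. Washout has not been shown to fail at this dose, so this is an explanation to test.

The next attempt should use doxycycline, titrated downwards until any less would weaken the arrest. One might expect so potent an inducer to be harder to remove, but at 300 pg/ml it gives maximal arrest with subsequent recovery. Tetracycline does comparably at 2 ng/ml, with reportedly poorer agreement between runs. Using tetracycline-free serum, compare 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline against 1 µg/ml tetracycline. Adopt the lowest that matches it on every occasion, then repeat the pulse and track both growth and VSG mRNA for three days or more.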